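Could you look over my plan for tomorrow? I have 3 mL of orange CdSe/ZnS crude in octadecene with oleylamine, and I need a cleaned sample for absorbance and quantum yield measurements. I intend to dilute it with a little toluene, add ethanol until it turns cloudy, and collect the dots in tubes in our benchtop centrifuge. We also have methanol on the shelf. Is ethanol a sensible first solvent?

Rejecting ethanol here would mean fixing a problem you do not have. Starting with ethanol causes trouble when dots must be captured on hydrophobic glass beads. There they are held in an oil film, which methanol preserves and ethanol partly dissolves, and loose agglomerates do not cling to the packing. You are collecting by centrifugation, which pellets agglomerates whether or not they stick to anything. Dissolving the oil while precipitating the dots is exactly what you want.

Go ahead as planned. Save a little crude as a reference, dilute the rest with toluene, and add ethanol until the turbidity persists. Spin in balanced, solvent-compatible tubes, then inspect the supernatant under ultraviolet light. If it still glows strongly orange, add more ethanol and spin again. Decant and redisperse the pellet in hexane or toluene.

Repeat only if you need a cleaner sample, since extra washing can strip ligands and dim the dots. To find your yield, multiply the dilution-corrected first-exciton absorbance by volume and divide by the same quantity for the feed.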